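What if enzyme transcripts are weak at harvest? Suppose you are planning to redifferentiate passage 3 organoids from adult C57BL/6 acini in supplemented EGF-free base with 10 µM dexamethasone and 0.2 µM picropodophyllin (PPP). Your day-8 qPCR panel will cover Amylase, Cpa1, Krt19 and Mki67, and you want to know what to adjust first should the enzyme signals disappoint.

These drugs start recovery, yet they hold enzyme transcripts down when left in beyond day 4. Dexamethasone then depresses Amylase and Cpa1, while PPP depresses Amylase. Look at the feeding record first, because faithfully replenishing both until harvest prevents the strong late induction. A drop in Krt19 and Mki67 offers no reassurance, as it occurs regardless of withdrawal.

To correct the schedule, take a new set of organoids and apply both drugs for days 0–4 only. Aspirate, replace with the same base lacking those two, and collect on day 8. Nicotinamide and all other supplements must stay. Expect a strong increase in Amylase and Cpa1 mRNA, though short of full recovery.

If expression is still no better than in base alone, check drug activity and the history of the cells. Late passages, single-cell starts, and expansion in 10% serum or EGF plus bFGF all reduce recovery. Lines with mutant Kras and Trp53 regain expression only briefly.

For your next run, use early-passage, cluster-derived organoids and end drug treatment on day 4.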